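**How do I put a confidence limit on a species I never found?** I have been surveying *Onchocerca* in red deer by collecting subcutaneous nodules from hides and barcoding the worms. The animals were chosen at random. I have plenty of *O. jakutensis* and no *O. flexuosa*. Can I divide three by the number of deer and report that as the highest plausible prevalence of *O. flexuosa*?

**Best answer:** That calculation would make a possibly common parasite look rare. It assumes that you would detect every infected deer. The fuller approximation for the upper 95% limit is 3/(n × s), with n animals and a probability s of detecting an infected one.

Although both species are called subcutaneous, *O. flexuosa* nodules generally stay behind in the back-muscle fascia when the skin is pulled, while those of *O. jakutensis* travel with it. Your s is therefore unknown and perhaps close to zero, so you cannot give a limit. Publish your *O. jakutensis* proportion and explain that the material was unsuitable for assessing the other species.

To answer your question, attend skinning and examine matched hides and carcasses before anything is trimmed. Cover the flesh side of the skin, then the carcass from shoulder blades to sacrum, plus the thighs. Note where each nodule sat, and identify it by morphology and cox1 or nd5. The separation is not widely documented, so compare species across the two surfaces to see how strongly it holds at your facility.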